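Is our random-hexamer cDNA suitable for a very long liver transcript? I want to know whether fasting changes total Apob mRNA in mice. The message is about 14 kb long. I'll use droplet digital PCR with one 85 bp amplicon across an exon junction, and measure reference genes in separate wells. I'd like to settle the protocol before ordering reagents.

Yes, use the hexamers. Transcript length becomes a concern when you ask whether distant regions share a droplet and infer that they belong to one molecule. Hexamer priming can separate those regions, and one-step multiplex reactions can miss some, making whole RNA seem broken. Labs report differing outcomes there, so such assays need checking against RNA of known integrity.

You are counting a single 85 bp stretch. Any cDNA spanning it counts, wherever the rest of the message ends up, so you have no linkage to lose.

Treat the RNA with DNase, reverse transcribe equal amounts under the same conditions, and include no-template and no-reverse-transcriptase controls. Apob is abundant in liver, so dilute enough to leave plenty of negative droplets. Copies per droplet are −ln(negative fraction), which the software converts to concentration. Correct for dilution, normalize to references that stay stable during fasting, and compare biological replicates. Go ahead and order your usual kit.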